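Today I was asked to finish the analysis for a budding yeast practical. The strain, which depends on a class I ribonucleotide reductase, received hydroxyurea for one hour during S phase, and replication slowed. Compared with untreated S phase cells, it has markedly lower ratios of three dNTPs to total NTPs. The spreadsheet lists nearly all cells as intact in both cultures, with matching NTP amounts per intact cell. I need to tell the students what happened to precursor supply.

Pool measurements like these arise from a balance between dNTP synthesis, incorporation into DNA and other losses. When a drug slows forks but spares the reductase, unused dNTPs can accumulate, and I would question an apparent fall. This yeast, however, depends on a class I enzyme, which hydroxyurea inhibits. Depletion is the ordinary expectation.

The measurements can be read normally too. The cells are intact, and there is no rise in NTPs to push the ratios down. I will keep the existing normalization and divide each treated dNTP/ΣNTP value by its untreated counterpart. Then I will plot all four fold changes, with the absolute amounts in a table underneath.

Three marked decreases alongside slower replication support restricted supply. My explanation to the students will be that hydroxyurea inhibited the reductase and left the forks short of precursors.

Pool responses are not uniform between laboratories, so I will have the class check all four dNTPs in their own cultures before assuming that the same three fall. This analysis can go ahead as it stands.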